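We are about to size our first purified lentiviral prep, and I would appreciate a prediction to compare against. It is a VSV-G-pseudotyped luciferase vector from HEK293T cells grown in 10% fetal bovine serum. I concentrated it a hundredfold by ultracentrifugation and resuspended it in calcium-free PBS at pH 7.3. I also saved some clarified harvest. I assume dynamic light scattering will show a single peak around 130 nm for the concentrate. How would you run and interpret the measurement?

I would predict a dominant peak at about 400-500 nm, plus some free virions. Your concentrate has very little serum per particle, and under that condition the vector tends to stick to itself. Even the harvest may contain clusters. The exact sizes come from one laboratory, so test the assignment as follows.

1. Run the concentrate unfiltered, together with filtered PBS and a mock harvest processed the same way. Lock the attenuator and measurement position, and compare correlation curves.
2. Most importantly, raise the serum-to-virus ratio. Try neat, tenfold and hundredfold diluted vector with serum from 0 to 10%, holding the pH below 7.4.
3. Divide the aggregate peak's intensity by the free-virus peak's intensity. With enough serum, expect this to go from well above one to below one, leaving particles around 60-100 nm and free protein near 10 nm.
4. Rule out masking by serum scattering. A dispersed aliquot should pass a 0.2 µm filter with its signal intact.
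5. Before calling any large peak debris, see whether anti-VSV-G antibody and magnetic beads pull it out.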